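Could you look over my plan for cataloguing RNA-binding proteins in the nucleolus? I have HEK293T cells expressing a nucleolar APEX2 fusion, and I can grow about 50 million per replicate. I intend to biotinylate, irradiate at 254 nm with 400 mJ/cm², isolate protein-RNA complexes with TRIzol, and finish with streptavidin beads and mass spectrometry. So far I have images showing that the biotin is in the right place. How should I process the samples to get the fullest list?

The most valuable change is to replace UV with 0.1% formaldehyde. Your beads will keep only a small part of the first enrichment, so you need that step to deliver plenty of protein. UV delivers much less, probably because it links few of the bound molecules.

1. Complete the peroxidase labeling first, since fixing beforehand degrades spatial specificity.
2. Treat the cells with 0.1% formaldehyde in PBS for 10 minutes at room temperature, then with 125 mM glycine for 5 minutes.
3. Lyse each replicate in 1 mL TRIzol, add 200 µL chloroform, spin, and retain the interphase. Do three separations altogether.
4. Precipitate with methanol. Dissolve in 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS, and heat for 20 minutes at 95 °C.
5. Cool, add 2 µg RNase A/T1 for two hours at 37 °C, and add another 2 µg overnight.
6. Separate once more, precipitate the organic-phase proteins, and redissolve them for your streptavidin enrichment.

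Before committing all your replicates, blot equal fractions from formaldehyde, UV, uncrosslinked and no-RNase samples. You want RNase-dependent hnRNP C and SRSF1, with histone H3 and actin excluded. Measure the yield advantage there. Specificity at this dose has been checked with only a small marker panel, so do not assume equal purity across the proteome or fix more strongly.

In the analysis, set enrichment cutoffs where the true-positive rate minus the false-positive rate peaks on reference lists. Discard glycoproteins, which reach the interphase without RNA. Filter gently against the uncrosslinked sample, because proteins with RNA recognition motifs can appear there too and so have low ratios.

Finally, some hits may be held through other proteins. Test the ones you care about with UV before calling them direct binders.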